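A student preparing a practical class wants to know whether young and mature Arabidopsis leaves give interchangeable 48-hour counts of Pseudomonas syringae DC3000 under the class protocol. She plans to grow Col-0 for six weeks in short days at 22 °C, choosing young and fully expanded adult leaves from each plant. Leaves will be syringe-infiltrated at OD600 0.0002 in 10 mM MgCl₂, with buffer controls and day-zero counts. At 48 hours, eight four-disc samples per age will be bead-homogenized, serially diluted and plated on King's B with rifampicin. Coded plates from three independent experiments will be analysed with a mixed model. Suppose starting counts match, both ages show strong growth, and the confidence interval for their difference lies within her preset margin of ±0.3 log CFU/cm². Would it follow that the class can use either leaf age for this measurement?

We can track the bacteria from syringe to colony and ask where leaf age might distort the count. An OD600 of 0.0002 is roughly a hundred thousand cells per millilitre. Young and mature leaves differ in thickness and air space, so they could take up different doses per square centimetre. The matching day-zero counts answer that concern in the same units as the final measurement.

Over the next two days, the bacteria multiply between the leaf cells. Six-week-old plants in short days can show age-related resistance, and leaves on one rosette can differ in their defences, so a difference was plausible. That is what the experiment tests, however, and the interval excludes anything beyond about twofold. We might also worry that both populations have reached a ceiling, hiding different growth rates. The low inoculum and 48-hour harvest make that less likely. Even if it happened, the counts the class collects would still agree.

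At harvest, some bacteria could stay trapped in tougher tissue, while others could come from the leaf surface. Bead homogenization generally breaks up Arabidopsis discs well, and strong growth after infiltration should make the internal population dominant. Rifampicin suppresses most resident microbes, and buffer controls would reveal contamination. Any remaining difference in recovery is already part of the comparison, because the class will use the same procedure. Likewise, expressing counts per gram might give another answer, but the class will report them per area.

Finally, we have an interval lying wholly inside a preset margin, which is positive evidence of equivalence. The mixed model can accommodate leaves sharing a plant and an experiment.

I would go ahead as planned. Given those results, I am fairly confident that the class can use either leaf age for 48-hour DC3000 counts in Col-0 grown and inoculated this way. The risk of a difference beyond her margin is small, although that does not imply that the two ages have identical immune responses.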